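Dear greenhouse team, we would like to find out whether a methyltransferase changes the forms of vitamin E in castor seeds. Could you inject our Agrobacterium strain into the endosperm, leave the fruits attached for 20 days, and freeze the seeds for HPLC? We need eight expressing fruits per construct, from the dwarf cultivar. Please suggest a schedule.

Thanks. The schedule depends on how long the material must live after we damage it. Very young tissue can survive a wound at first and succumb later, possibly because it is still dividing. Measuring vitamin E instead of oil doesn't change that: if we inject soon after endosperm appears, your freezer box will be nearly empty. Seeds treated 20–30 days after pollination almost all abort within 20 days.

We suggest injecting at about 40 days, the peak of oil synthesis, using an optical density of 0.2 and a second hole as a vent. Expect 50–60% of fruits to be lost regardless, so eight survivors need 20 injections, and we would do 27 to cover some non-expressers. That age is a compromise worked out for oil, so we'll first send uninjected 40- and 60-day seeds for you to check that vitamin E is still accumulating.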